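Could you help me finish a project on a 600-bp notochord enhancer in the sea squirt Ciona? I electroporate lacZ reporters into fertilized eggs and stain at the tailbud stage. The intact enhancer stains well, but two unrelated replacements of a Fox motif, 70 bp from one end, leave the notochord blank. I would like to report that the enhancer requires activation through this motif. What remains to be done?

Blank embryos can arise because an essential activator is lost, because a damaged protein complex disables the remaining enhancer, or because a neighboring repressor is left unopposed. Both replacements could share any of these causes.

Your priority is to remove the motif together with its neighborhood. Truncate past it at two nested endpoints, and electroporate these beside the intact enhancer and both mutants. Score stained embryos among all that received DNA, noting pattern and strength.

If truncation also reduces staining, activating input is supported, although other sites went with it. If staining survives, the remainder can work without that input. In that case, invert 50–80 bp around the motif, with and without a replacement, and repeat with different breakpoints. Rescue supports local disruption, provided the unmutated inversion works.

Before dismissing a Fox activator, especially if inversion fails to rescue, mutate adjacent sites alone and together with the replacement. Stronger or recovered staining suggests a repressor that truncation also removed.

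Evidence for inversion rescue is thin, so let these constructs tell you whether it applies in Ciona.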